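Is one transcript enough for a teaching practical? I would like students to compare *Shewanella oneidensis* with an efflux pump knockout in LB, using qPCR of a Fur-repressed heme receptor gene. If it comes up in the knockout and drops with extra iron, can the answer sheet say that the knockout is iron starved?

Fur targets can answer to other regulators. In RND-deficient *Vibrio cholerae* in rich medium, CpxR raises *hutA* while other Fur targets stay roughly level. My hunch is that retained siderophore damages respiratory iron proteins. Extra iron shuts off Cpx there too, so rescue would be ambiguous.

*Shewanella* may differ, so measure several Fur targets, with a dipyridyl control. Test any riser in parent, knockout and a *cpxR* deletion of each. Pursue starvation if several rise together. If a lone rise needs *cpxR*, put "Cpx-dependent expression" on the answer sheet.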